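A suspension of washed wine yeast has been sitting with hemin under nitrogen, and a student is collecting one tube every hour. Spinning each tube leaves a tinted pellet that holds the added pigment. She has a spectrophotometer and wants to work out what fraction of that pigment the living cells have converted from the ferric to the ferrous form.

A quick extraction with 40% pyridine would overstate that fraction. Measured ferrous heme equals what formed during incubation plus what formed during processing. Concentrated pyridine enlarges the second term, presumably by releasing cellular reductants, and no established correction removes it. It must therefore be kept small, and 10–20% pyridine gives fairly steady signals even in alkali.

So, excluding oxygen, wash the pellet for 1–2 minutes with 10% pyridine in 0.2 M NaOH. Spin out the yeast, and only then raise pyridine to 20%. The fraction is A557 divided by A557 after adding dithionite.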